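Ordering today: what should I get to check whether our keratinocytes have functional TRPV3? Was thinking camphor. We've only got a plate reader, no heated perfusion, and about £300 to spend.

I'd order 2-APB and carvacrol instead of camphor, and run a calcium assay. Camphor is weak, needs several millimolar, and is awkward to keep dissolved. The other two are cheap and act synergistically on TRPV3, so you won't need heated perfusion. Neither is selective, which makes a blocker worth having.

My order, in the smallest packs, would be:

- 2-APB, made up at 100 mM in DMSO and tested at 30 to 300 µM.
- Carvacrol, tested at 100 to 500 µM and diluted just before use.
- Forsythoside B, a reasonably selective though weak TRPV3 inhibitor, used at 50 to 100 µM. Ruthenium red at 10 µM is a cheaper alternative, but it also blocks TRPV4 and other channels.
- Fluo-4 AM and Pluronic F-127, if you can't borrow them. Price the dye first, as it may take most of your budget.

Grow the cells to near confluence in black, clear-bottomed 96-well plates. Load with 2 to 4 µM Fluo-4 AM for 45 minutes, wash, and leave for 20 minutes in HEPES-buffered saline with about 2 mM calcium, adding the blocker at this point. Read at roughly 490 nm excitation and 520 nm emission, at 37°C if the reader heats. Record 30 seconds of baseline and about five minutes after addition. Without injectors, pipette gently and do only a few wells at a time.

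Start with 100 µM 2-APB plus 300 µM carvacrol, alongside each alone, matched DMSO, the mixture with blocker, and the mixture in calcium-free buffer. Include 100 µM ATP or some borrowed ionomycin to confirm that the assay works.

A synergistic response that needs external calcium and falls with the blocker is good evidence for TRPV3, although siRNA knockdown would be the next step for publication. If only the positive control responds, check expression by qPCR and try cells differentiated for two or three days in about 1.2 mM calcium before calling it negative.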